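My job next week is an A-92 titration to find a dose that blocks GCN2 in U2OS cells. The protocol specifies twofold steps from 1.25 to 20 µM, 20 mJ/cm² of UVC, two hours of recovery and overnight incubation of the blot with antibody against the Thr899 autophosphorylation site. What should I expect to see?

I'll be following a graded loss with a single indicator. If that indicator asks little of the enzyme, it won't move until nearly everything is gone. I remember that worm lamin lacking a few phosphorylation sites still washes out of meiotic nuclei normally, although it fails to relocate within them, possibly because the remaining phosphorylation passes the easier test.

Thr899 may be my easier test, though that explanation is unproven. The band could look almost untouched near 5 µM, where A-92 can already block phosphorylation of the substrate eIF2α. Chasing it would lead me towards 20 µM, where the drug alone can raise phospho-eIF2α.

Other groups get mixed results, so I need to see what our cells do. I'll add phospho-eIF2α (Ser51) and total eIF2α blots, vehicle controls and an unirradiated partner for every dose. Then I'll choose the lowest concentration that returns the irradiated ratio to the resting level without raising its partner's. A lingering Thr899 band won't make me go higher.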